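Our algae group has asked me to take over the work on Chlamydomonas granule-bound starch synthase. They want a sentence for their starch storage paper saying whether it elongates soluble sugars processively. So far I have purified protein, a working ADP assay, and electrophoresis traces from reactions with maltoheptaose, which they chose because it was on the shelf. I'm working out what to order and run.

Those traces won't suffice. Barley's enzyme seems to switch from distributive to processive around eight glucoses, speeding up roughly threefold while seven-glucose chains accumulate. If ours does likewise, maltoheptaose's faster products could mimic retention. That's only one enzyme, so I'll check by measuring rates, k, across lengths at equal subsaturating concentrations.

Then I'll follow maltotriose and a nine-glucose acceptor, going longer if our jump comes later. Both get compared, at equal glucose added, with distributive concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). My sentence will specify which lengths, if any, give unexplained early tails.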